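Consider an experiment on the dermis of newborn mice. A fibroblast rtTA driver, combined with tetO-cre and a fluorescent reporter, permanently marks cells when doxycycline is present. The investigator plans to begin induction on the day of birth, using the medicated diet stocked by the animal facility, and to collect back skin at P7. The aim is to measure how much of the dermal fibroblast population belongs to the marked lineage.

Before the main experiment, find out whether the pups need a dose of their own. Start a few dams on chow containing 625 mg doxycycline per kg at P0. That day, inject half of each litter intraperitoneally with doxycycline at 100 mg/kg, once, and the other half with vehicle. A 10 mg/mL solution in sterile saline requires 16 µL for a 1.6 g pup, delivered through a 30-gauge or finer needle.

At P7, compare the groups by the fraction of driver-expressing dermal cells that carry the reporter. Include undosed mice of the same genotype, in which labeled cells should be rare.

The reason for this check comes from lung mesenchyme in Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice. There, bench experience shows that feeding the dam alone labels far fewer cells during the first week than injecting the pups too. Skin with another driver may behave differently, but a similar shortfall would make the lineage's share of the dermis look too small.

Retain the injection for the main experiment unless the vehicle-injected littermates label about as well.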